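# A well-expressed, cleaved HIV-1 Env can barely stain with antibodies that neutralize its pseudovirus

An antibody that neutralizes an HIV-1 pseudovirus does not necessarily stain cells displaying the same envelope protein (Env). On transfected 293T cells, full-length Env of strain JRCSF is well expressed and behaves as efficiently cleaved into its gp120 and gp41 subunits. Yet it barely stains by flow cytometry with VRC01 or b12, two CD4-binding-site antibodies. Both neutralize its pseudovirus, though less potently than that of JRFL, a related, cleaved Env that stains strongly.

This undermines the usual cleavage screen, which divides VRC01 binding by binding of the non-neutralizing antibody F105. When both signals are near background, the ratio is uninformative, and a good candidate can be discarded as uncleaved. Using VRC01 to measure expression would make the same Env look poorly expressed.

In JRCSF, the glycosylation site at position 197 limits VRC01 and b12 binding, probably because its glycan blocks access. The low F105 signal is a separate matter, since it stays low without that site and rises when cleavage is blocked. If you need JRCSF to stain with VRC01 or b12, replace asparagine 197 with aspartate, which restores binding and leaves expression similar.

A workable way to assess cleavage is to measure expression with an antibody directed outside the CD4 binding site, such as 2G12 or PGT121, whose epitope your isolate carries. Against that marker, judge the cleavage-dependent antibody PGT151 and non-neutralizing antibodies such as F105 separately. Strong PGT151 binding with weak non-neutralizing binding supports cleavage, although the evidence is indirect. Differences can be modest, because in JRCSF blocking cleavage only halves PGT151 binding and roughly doubles non-neutralizing binding.

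To see whether the ratio is misleading you, stain your Env beside JRFL with VRC01, F105, PGT151 and 2G12. Much weaker VRC01 staining despite matching 2G12, matching PGT151 and low F105 suggests that it is.

If you confirm cleavage by immunoprecipitation, include mock-transfected cells. With wild-type JRCSF, 2G12 pull-downs can show a nonspecific band close to gp120.

How often other isolates or cell types behave this way isn't established, nor is how well these readouts or the substitution carry over to them. The usual ratio remains reasonable when VRC01 stains strongly. When it stains weakly, do not call the Env uncleaved on that basis. Keep it as a candidate, and judge PGT151 and non-neutralizing binding separately against an independent expression marker.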